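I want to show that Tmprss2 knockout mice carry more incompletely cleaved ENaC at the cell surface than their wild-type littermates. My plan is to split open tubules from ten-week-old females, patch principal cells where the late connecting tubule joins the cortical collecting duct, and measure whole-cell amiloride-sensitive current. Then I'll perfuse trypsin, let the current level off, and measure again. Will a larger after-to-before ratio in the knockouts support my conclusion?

The words that stop me are "level off." In native mouse distal tubules, a current that responds to 20 µg/ml trypsin usually peaks within 3–5 minutes and then slides down. If I wait for a plateau, I'll underestimate activation in the very knockouts where it should be clearest. In my chosen segment, current also climbs slowly without trypsin, and my ratio would credit that to the enzyme. I expect wild-type current to rise only about 40%, which could be hard to tell from drift. As written, the plan won't give me a trustworthy comparison.

I need a pilot first. I'll follow a few trypsin-treated and mock-treated cells of each genotype for 10–15 minutes, and do the same for any segment I add later. I'll use 20 µg/ml, since I can't assume the same timing at another dose. If the peak lies outside 3–5 minutes, I'll move the reading time for every group.

All trypsin-free bath solutions will get 2 µg/ml soybean trypsin inhibitor as a precaution against contamination. Throughout each recording, I'll wash out and reapply 4 µM amiloride, calculating the amiloride-sensitive current, ΔI, for each cycle. Trypsin goes on at time zero, and each cell gives me R = ΔI(+3 min)/ΔI(−1 min).

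Mock cells of each genotype get the identical schedule, with an enzyme-free solution exchange. From each treated cell's R, I'll subtract the mean R of its matching mock group, which assumes that drift adds equally to both. I'll also overlay the treated and mock time courses, where clear activation will be much faster than the spontaneous climb.

A larger corrected early response in the knockouts would support my conclusion. I'll book enough animals for both mock groups and start with the pilot.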